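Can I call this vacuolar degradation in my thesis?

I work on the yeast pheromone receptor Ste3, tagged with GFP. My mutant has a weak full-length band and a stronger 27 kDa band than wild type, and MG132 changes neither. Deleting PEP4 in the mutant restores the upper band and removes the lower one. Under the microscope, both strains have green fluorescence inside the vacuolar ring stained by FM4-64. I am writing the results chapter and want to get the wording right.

Yes, you can. Recovery after PEP4 deletion is ambiguous when there is no evidence that the protein reaches the vacuole. The main concern is a soluble, nutrient-regulated protein that reappears in the cytoplasm, because the deletion might have changed the signal that destabilizes it. Your receptor's fluorescence is inside the vacuolar membrane, so that concern does not apply.

Your bands fit the ordinary explanation too. Vacuolar proteases digest the receptor and leave the tough GFP domain, which runs near 27 kDa. Without Pep4, the receptor still arrives but stays intact. You therefore have rescue, vacuolar accumulation and Pep4-dependent GFP release.

For the chapter, measure both bands on unsaturated blots and subtract background. Divide the free GFP signal by the sum of the free and full-length signals, and plot that fraction for independent cultures of each strain. Put the micrographs beside the plot. Then write, "Ste3-GFP is degraded in the vacuole in the mutant, as shown by its luminal localization, its stabilization upon PEP4 deletion and the Pep4-dependent release of free GFP."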